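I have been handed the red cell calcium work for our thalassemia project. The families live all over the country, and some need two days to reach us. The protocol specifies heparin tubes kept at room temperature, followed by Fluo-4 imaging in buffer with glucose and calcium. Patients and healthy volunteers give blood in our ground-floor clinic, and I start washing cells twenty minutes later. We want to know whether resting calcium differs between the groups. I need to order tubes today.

Twenty minutes from vein to wash is the detail that settles my order. The families make the long journey, but their blood only comes upstairs.

I would worry about warm heparin if the tubes spent one to three days in transit. Over that time, cells run down their glucose and ATP and grow leaky, so they read too high once placed in calcium buffer. For that job I would order citrate-phosphate-dextrose-adenine tubes and ship at 4°C. Since experience with that approach varies between labs, anyone adopting it should first check stored aliquots against the same donor's fresh reading.

My cells will have ample fuel left when I wash them, and fresh cells give much the same baseline in either anticoagulant. I have no reason to change tubes or arrange refrigeration.

I will order heparin and follow the protocol as written. Patients and volunteers will get the same loading time, equilibration time and microscope settings. Then I will subtract background, summarize the fluorescence for each person and compare the groups in relative units.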